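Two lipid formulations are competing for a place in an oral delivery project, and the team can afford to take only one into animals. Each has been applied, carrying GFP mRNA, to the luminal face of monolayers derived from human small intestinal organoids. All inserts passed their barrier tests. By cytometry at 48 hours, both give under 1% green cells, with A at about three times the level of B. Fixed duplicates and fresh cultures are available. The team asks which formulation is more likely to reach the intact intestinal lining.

**1. What could a quick decision for A get wrong?**

It could advance the formulation that is best at transfecting the wrong cells. Unpolarized cells can rest on a sealed monolayer without affecting barrier tests, and cytometry mixes them with the lining. At rates below 1%, they could explain A's whole lead. Counting just the top layer under a microscope would give them even more weight.

**2. Which measurement should decide the ranking?**

The team needs the positive rate among cells built into the sheet. Stain the fixed membranes for DNA, ZO-1 and E-cadherin, and mount them with spacers. Record confocal stacks through the whole culture at predetermined positions, with spacing of 1 µm or finer. Define the sheet without looking at GFP, judging its level locally.

Then make the decisive call for each positive in both XZ and YZ. Score it as integrated if its nucleus is level with those around it and it joins their junctional belt. Score it as overlying if it is above that belt with cells underneath. Keep uncertain cells and those beside gaps or edges in a third group.

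For each formulation, compute 100 × integrated positives / total integrated cells, then repeat with the uncertain cells added. Report overlying cells alongside. Roughly 100 integrated positives per formulation give ±20% relative precision, while zero among N cells sets a 95% ceiling near 300/N percent. Dose unpolarized cells too, to verify that both preparations are active.

**3. If A's positives are mostly overlying, does B win?**

B does not win automatically, because A may have entered polarized cells that were later extruded. Check whether dosing raises overlying cell numbers relative to undosed inserts, whether earlier positives lie within the sheet, and whether luminal washes contain green cells. Extrusion would mean real entry with poor retention. Support for the artifact is only qualitative and comes from another system, so let these checks and the integrated rates guide the choice.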